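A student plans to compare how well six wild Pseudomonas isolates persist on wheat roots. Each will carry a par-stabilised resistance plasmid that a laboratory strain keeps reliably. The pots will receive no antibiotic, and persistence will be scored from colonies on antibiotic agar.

Would falling counts prove poor persistence?

No. Some wild Rhizobium isolates lose the par-stabilised plasmid pGM01 and escape counting. Declines here may reflect similar loss.

How can she tell?

She should grow each isolate unselected for about 20 generations, plate without antibiotic, and patch 100 colonies onto antibiotic. For declining isolates, she should also patch colonies recovered nonselectively from roots inoculated with that isolate alone.

Which counts should she use?

With retention near 100%, she should use the selective counts. Otherwise she should treat them as minimums and try a validated chromosomal marker before ranking.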